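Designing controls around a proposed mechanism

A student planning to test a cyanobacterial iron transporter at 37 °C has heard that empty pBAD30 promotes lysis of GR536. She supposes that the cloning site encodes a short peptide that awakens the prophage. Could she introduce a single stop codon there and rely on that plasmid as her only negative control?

Her explanation is too uncertain to support the design. The intact cloning site does promote lysis in this host, and prophage induction probably kills the cells, but the molecular mechanism is unknown. A stop codon might change nothing, leaving irrelevant inserts looking beneficial.

Deleting the cloning site or adding an unrelated insert is known to reduce lysis in iron-restricted medium at 37 °C. She should use either construct alongside plasmid-free GR536, compare restricted and replete media, and credit the transporter only for outgrowing both controls specifically under restriction.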